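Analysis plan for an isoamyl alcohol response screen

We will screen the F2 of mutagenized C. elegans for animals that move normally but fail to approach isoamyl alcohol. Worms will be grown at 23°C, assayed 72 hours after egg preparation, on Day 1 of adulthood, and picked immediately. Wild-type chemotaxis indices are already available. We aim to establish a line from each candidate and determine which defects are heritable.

Recovery needs special handling when hermaphrodites are chosen around Day 4, after their self-sperm have largely run out. In that case, 25 µM FUdR from 48 to 72 hours, followed by withdrawal and later mating with young males, can yield more progeny than mating alone. Our candidates are picked on Day 1 and remain self-fertile, so they need neither the pulse nor males. We will place each on its own seeded NGM plate and let it self-fertilize. A defect will count as heritable if the descendants score consistently below same-day wild type in independent assays.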